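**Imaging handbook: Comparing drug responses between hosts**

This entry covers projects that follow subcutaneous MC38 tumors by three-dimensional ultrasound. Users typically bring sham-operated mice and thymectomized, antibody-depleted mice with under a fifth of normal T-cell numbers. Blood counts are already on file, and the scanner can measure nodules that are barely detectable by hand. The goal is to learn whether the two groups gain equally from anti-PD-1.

The usual plan is to treat the earliest measurable nodules, but these can respond even in depleted mice. Precise volume matching will not uncover the hidden deficit.

1. Pilot anti-PD-1 against isotype at several volumes, including 100–200 mm³, because larger tumors respond in some laboratories and not others. Include both hosts, since a sham response cannot predict a difference.
2. Keep antibody alone if it separates the hosts, because that is simpler to interpret.
3. Otherwise, randomize mice with 100–150 mm³ thigh tumors and give all arms 12 Gy locally, body shielded, plus cisplatin at 4 mg/kg intraperitoneally. Released antigen probably makes T-cell expansion the bottleneck.
4. Inject anti-PD-1 or isotype at 10 mg/kg intraperitoneally two, five and eight days later. The isotype arms reveal what chemoradiotherapy does alone.
5. Scan three times weekly and test host × treatment × time on log volume in a mixed model, which compares the benefits directly.

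Expect benefit only in shams, but verify this locally because support is limited. Without a sham benefit, the comparison is uninformative. Conclusions cover blockade after chemoradiotherapy.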